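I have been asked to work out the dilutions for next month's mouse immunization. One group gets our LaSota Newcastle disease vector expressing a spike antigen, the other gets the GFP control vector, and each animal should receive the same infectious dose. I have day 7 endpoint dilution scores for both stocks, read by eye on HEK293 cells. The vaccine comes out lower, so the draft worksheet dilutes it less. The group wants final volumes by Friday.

These doses depend on infection being equally visible for both constructs. HEK293 can read well with GFP virus yet show only isolated rounded cells with the vaccine. Missed wells would lower its titer, and I would overdose that group. DF-1 may show nothing at all. I will retitrate both stocks on adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, scoring aggregates and monolayer disruption against mocks on days 4 and 7. Evidence for this choice is limited, so I will run HEK293 alongside before calculating volumes.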